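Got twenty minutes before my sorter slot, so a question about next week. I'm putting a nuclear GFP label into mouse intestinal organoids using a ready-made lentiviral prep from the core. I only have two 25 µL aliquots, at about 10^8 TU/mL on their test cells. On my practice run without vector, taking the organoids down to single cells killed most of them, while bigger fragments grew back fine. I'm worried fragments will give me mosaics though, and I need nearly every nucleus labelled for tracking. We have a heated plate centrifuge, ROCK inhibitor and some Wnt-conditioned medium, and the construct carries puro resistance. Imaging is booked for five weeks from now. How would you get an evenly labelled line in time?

I'd transduce small clusters, select with puro, then pick uniformly green organoids. Early mosaics are fine, because selection and repeated splitting remove the unlabelled cells.

Two or three days beforehand, switch to 50% Wnt-conditioned medium to get stem-rich cysts, adding 3 µM CHIR99021 if you have it. Start a puro kill curve at 0.5 to 4 µg/mL in the same medium.

On the day, wash the matrix off two or three dense wells, break them up by pipetting, and give them two to three minutes in TrypLE, stopping at clusters of 5 to 20 cells. Mix roughly 100,000 cells with one aliquot in 250 µL of Wnt medium containing 10 µM Y-27632 and 8 µg/mL polybrene. That's a nominal MOI of 25, though much lower in practice. Spin in a sealed 48-well plate at 600 g and 32°C for an hour, incubate for four hours at 37°C, then wash and embed. Coat tips with BSA to limit losses, and include a no-virus well.

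Start puro on day three, usually at 1 to 2 µg/mL, keeping Wnt and ROCK inhibitor on until the control is dead and the survivors are growing. Around days 10 to 14, pick six to twelve evenly green organoids, fragment each separately, and expand under puro. In week three, check GFP against Hoechst in confocal stacks and keep the best two or three lines. Freeze backups and withdraw Wnt five to seven days before imaging so that they bud.

If there's little GFP by day four, use the second aliquot on smaller clusters, or halve the polybrene if survival was the problem. If lines stay patchy, fragment and pick again. Sorting is my last resort given your single-cell losses.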